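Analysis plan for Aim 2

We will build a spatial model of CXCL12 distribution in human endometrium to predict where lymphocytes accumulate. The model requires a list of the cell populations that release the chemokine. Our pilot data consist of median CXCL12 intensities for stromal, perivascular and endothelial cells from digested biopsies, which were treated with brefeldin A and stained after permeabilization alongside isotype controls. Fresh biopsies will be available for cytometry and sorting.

Sources will not be assigned from the pilot intensities. Those values include CXCL12 bound to the outside of cells, which persists in brefeldin A and is invisible to an isotype comparison. Entering a population that captures chemokine as one that releases it could misplace the predicted gradients.

Each new biopsy will receive about four hours of brefeldin A across digestion and incubation, and will then be split. The surface aliquot will be stained intact in the cold, washed, fixed and permeabilized. The total aliquot will be stained after permeabilization. Both will share the same antibody, concentration and acquisition settings, and each will have its own background control.

For every population within every biopsy, we will subtract background from the median intensities to obtain surface signal S and total signal T. The primary measure will be internal signal, T − S. We will also report the surface fraction, S/T. Since fixation alters staining, an additional aliquot will be blocked with unlabeled antibody of the same clone before internal staining, and disagreement with T − S will be flagged.

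Internal protein may reflect endocytosis, so we will measure CXCL12 transcript by qPCR in sorted populations. Epithelial cells and leukocytes will undergo the same measurements so that other sources are not overlooked.

A population will enter the model as a source when internal protein and transcript agree. One with mainly surface signal and little transcript will enter as a probable binding site, with no supplier inferred, and a sensitivity analysis will allow it some production. Pilot results will be described as positive staining that does not distinguish synthesized from surface-bound protein.

Subset-specific capture is supported by evidence from a single tumor model, and the subtraction has not been validated. We will therefore judge its importance from our own surface fractions and will not treat internal intensities as secretion rates.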